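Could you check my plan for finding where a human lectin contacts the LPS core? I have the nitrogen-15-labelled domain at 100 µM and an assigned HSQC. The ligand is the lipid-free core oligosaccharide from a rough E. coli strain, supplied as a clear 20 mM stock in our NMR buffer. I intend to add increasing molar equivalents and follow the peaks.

Go ahead as planned. Intact rough LPS can make a real binder look inactive because its lipid A makes it disperse poorly, and that is when you should start with smooth LPS. Your oligosaccharide has no lipid and is dissolved, so what you add is available to the lectin.

Record a reference spectrum, then titrate until the peaks stop moving or your stock limits you. Calculate √(ΔδH² + (0.14ΔδN)²) for each amide, flag values above twice the standard deviation, and look for a cluster on the structure.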